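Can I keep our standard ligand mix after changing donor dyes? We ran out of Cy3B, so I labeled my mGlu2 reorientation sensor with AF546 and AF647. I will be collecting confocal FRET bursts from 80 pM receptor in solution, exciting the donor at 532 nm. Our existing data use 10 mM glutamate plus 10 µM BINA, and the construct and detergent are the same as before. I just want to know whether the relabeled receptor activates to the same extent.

Best answer: Keep the mix as it is, including the 10 µM BINA. A donor swap calls for rethinking that concentration when it takes you to 488 nm, as AF488 would. There BINA adds enough fluorescence to interfere with burst detection, and 1 µM is the sensible starting dose. You are still exciting at 532 nm, where AF546 works with 10 µM, so you have no reason to cut it.

Run the experiment in the ordinary way. Collect buffer blanks with and without the ligands at your normal laser power, and obtain a background rate for each channel and condition. Multiply that rate by the duration of each burst and take the product away from its photon count.

When you compare the results with your Cy3B data, use the proportion of molecules in the active state. Different dye pairs can place the same conformation at different FRET efficiencies, so a shifted peak alone would not mean that activation has changed. Note the dyes and dose alongside each dataset.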